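Dear colleague,

A marker is only known to be specific among the cells in which someone has looked. People converting rat fat stromal cells into myelin-forming cells face this constantly. Several standard myelin markers are already present in the starting cells, so scoring those markers counts conversions that never occurred. A better score combines a more selective marker with branched shape.

That brings me to your project.

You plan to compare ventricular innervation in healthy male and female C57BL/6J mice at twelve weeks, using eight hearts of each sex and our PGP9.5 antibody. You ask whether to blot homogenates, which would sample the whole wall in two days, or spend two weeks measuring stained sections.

The blot would let one molecule decide what counts as nerve. Like those fat cells, cardiomyocytes already make the supposed identity marker, and they greatly outweigh the nerves. Halving innervation would lower the band by about 15% at most, so you could wrongly call the sexes alike.

Please take the sections. PGP9.5 is the enzyme UCHL1, and the limited evidence available puts the myocyte share at 70–85% in healthy hearts, which disqualifies the blot. Add troponin T to identify muscle and tyrosine hydroxylase to corroborate sympathetic nerves. Match region, depth and orientation, and accept only fiber-shaped profiles outside myocytes. Then divide fiber area by myocardial area, and bring me one average per heart, with myocyte size beside it.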